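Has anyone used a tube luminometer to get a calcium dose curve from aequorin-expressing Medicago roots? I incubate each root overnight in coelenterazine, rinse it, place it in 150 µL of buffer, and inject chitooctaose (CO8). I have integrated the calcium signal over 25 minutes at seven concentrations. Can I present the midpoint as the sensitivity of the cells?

Your single injection sits with a living root for 25 minutes, while Medicago chitinases can break down about half the CO8 in ten. Even after rinsing, that can make the cells seem less sensitive. Repeat the series after 30 minutes in 1 mM acetazolamide, a chitinase inhibitor, and **maintain 1 mM during the CO8 exposure**. Run solvent- and pH-matched roots alongside, plus inhibitor-only and flg22 controls for side effects. Present both midpoints, since the shift with aequorin needs measuring. The protected value should better represent the cells, though protection is incomplete.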